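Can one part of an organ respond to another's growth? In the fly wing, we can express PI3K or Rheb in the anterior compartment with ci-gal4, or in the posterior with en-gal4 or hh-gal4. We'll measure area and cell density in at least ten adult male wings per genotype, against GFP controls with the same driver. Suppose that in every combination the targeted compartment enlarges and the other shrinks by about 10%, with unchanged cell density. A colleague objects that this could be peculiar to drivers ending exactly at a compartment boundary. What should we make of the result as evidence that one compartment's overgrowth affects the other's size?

We would naturally conclude that overgrowth in one compartment reduces the size of the other, and unchanged density tells us that the smaller compartment has roughly 10% fewer cells. Could the drivers mislead us? A quirk of one line would not readily explain reciprocal effects with three drivers and two growth activators, each compared with its own driver control. Ending at the boundary is also exactly what we need to stimulate one compartment and measure the other. Whether territories with other borders behave similarly is a separate question. Our reading therefore holds, and we have good evidence that overgrowth of either compartment reduces its neighbour's size and cell number.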